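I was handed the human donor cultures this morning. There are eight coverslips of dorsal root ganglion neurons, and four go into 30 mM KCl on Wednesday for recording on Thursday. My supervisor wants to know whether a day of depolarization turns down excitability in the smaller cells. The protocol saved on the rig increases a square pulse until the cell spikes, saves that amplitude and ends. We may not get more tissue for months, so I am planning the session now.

Each number from that protocol comes from a race: the pulse charges the membrane quickly, and sodium channels open before many can inactivate. A neuron with fewer working channels may still win that race once, at nearly its usual current. My instinct is to avoid ramps because they inactivate sodium channels, but that is probably just what would expose a reduced reserve. I need both shapes in every cell.

I will patch within an hour of washout, take resting potential and input resistance, and hold at −60 mV. Ramps come first, always 1 s long, with peaks growing by 100 pA until the cell fires reliably or I hit 10 nA. I should try a few controls early to see that most fire below that ceiling.

Next I will find step rheobase with 1 s pulses in 100 pA increments. The automatic stop has to go, because I want spike counts at one, two, three and four times rheobase. The difference might emerge only at the last of these.

What if a cell never fires to a ramp? If it still spikes to a step, it stays in, censored at 10 nA. Throwing it out could remove exactly the cells that changed most.

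My primary outcomes will be ramp rheobase, first with censored cells and then without, and the responding fraction, compared by Fisher's exact test. I will also sort cells into single, repetitive and delayed spikers (latency of 100 ms or more at rheobase), and measure first-spike half-width and fall time. One treated coverslip and one control will get another 24 hours in normal medium to test reversal.

I expect higher ramp rheobase. The evidence that fewer human cells respond at all is thin, so I will not count on that. Step rheobase can sometimes rise too, and I will report it either way.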